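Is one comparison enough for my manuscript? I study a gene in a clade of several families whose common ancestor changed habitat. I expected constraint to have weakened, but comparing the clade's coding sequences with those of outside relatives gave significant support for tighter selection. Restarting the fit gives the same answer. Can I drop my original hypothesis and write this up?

Not yet, because your hypothesis could still hold for some families. A clade-wide RELAX test fits ω(test) = ω(reference)^K, where ω is dN/dS, with a single K for everyone. One family can push that above 1 (intensification) even though another in the same habitat lies significantly below 1 (relaxation). Restarting only refits the same assumption.

Decide on your subclades before running anything else. Families will do, provided each has more than a few short branches. Make each the test set in turn, including its internal branches. Specify the same outside relatives as reference every time, and leave the other focal families unlabelled. Adjust for the number of tests.

Now compare the K estimates as well as their significance. Agreement in direction supports your overall summary. Disagreement means reporting family by family, and you can check the suspected driver by omitting it from the pooled test. A nonsignificant family remains unresolved, since smaller groups have less power.

Such reversals happen, but their frequency is not established. These runs will check for one in your data.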